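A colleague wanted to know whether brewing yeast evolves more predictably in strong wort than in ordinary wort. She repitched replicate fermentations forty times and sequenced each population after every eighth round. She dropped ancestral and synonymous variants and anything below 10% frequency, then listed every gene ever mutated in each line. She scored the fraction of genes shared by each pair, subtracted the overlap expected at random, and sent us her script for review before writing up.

The script needs one substantial addition. Its lists give a mutation glimpsed in a single sample the same standing as one that stayed for thirty rounds. In her score, shared genes divided by genes in either line, private glimpses swell only the denominator. Whichever wort yields more of them will seem less predictable.

Her two precautions leave this untouched. A variant can pass 10% once and vanish, and random overlap among roughly 6,000 yeast genes is very small for short lists.

She should count the samples containing each individual mutation within each line, keep those found at least twice, and only then rebuild the gene lists. For the original and rebuilt lists alike, she should report the difference between worts in mean pairwise similarity and test it by shuffling whole lines between worts.

If the difference fades and the lower-scoring wort lost more genes, passing variants probably produced it. If it holds, something else contributes. She should also try restoring abundant mutations new at round forty. Statements about enduring change belong with the rebuilt lists.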